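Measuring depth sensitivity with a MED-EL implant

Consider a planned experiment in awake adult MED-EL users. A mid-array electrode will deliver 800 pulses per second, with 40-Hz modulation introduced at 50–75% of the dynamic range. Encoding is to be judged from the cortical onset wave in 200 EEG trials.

In adult Cochlear Ltd users stimulated apically at 900 monopolar pulses per second, such recordings usually lack onset waves although most contain modulation-locked neural activity. Should this device behave likewise, onset scoring would understate encoding.

Pilot 50% and 100% depth, applying Hotelling's T² to both the onset waveform and the same trials' complex 40-Hz Fourier coefficients. In everyone, measure unwrapped phase lag at 34, 37, 40 and 43 Hz at full depth. Its slope in degrees per hertz, divided by 360, gives latency in seconds. Accept 30–50 ms as neural, and reject near-zero values as artifact.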